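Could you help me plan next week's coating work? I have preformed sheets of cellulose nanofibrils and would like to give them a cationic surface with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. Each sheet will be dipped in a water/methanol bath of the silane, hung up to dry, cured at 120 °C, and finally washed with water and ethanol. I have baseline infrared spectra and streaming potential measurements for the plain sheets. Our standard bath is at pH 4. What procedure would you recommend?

Most people would begin with the standard pH 4 bath, and for your sheets that is the sensible choice.

Acidic treatment causes trouble when fibrils are washed between the reaction and the cure. The silane, probably still largely uncondensed, is then rinsed away, and a day of reaction near pH 8 is the remedy. Your sheets, however, are dried and cured before any washing. Whatever silane they carry out of the bath stays on them and condenses as they dry and heat. Raising the pH would shorten the life of the bath and encourage aggregates.

Here is how I would proceed.

1. Working in a fume hood, make up a fresh water/methanol bath. About 1–2 wt% active silane is a common starting strength.
2. Adjust it to pH 4 with acetic acid, and stir for about an hour at room temperature to allow hydrolysis.
3. Immerse each sheet for a few minutes, supporting it on a mesh because wet nanofibril sheets are weak. Put some control sheets through a bath without silane.
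4. Drain the sheets and let them dry in the hood until the methanol has gone.
5. Cure them at your planned 120 °C, starting with one hour.
6. Wash them with water and then ethanol to remove loose material, and dry them again.
7. Repeat your baseline measurements on both sets. The coated sheets should gain alkyl absorption near 2850 and 1467 cm⁻¹, and their zeta potential, calculated from streaming potential, should be positive while the controls stay negative.

Uptake depends on the sheet and the cure, so take a few offcuts through the whole procedure before committing your stock. If the coating is weak, adjust the bath strength or curing time first. Describe a successful coating as wash-resistant, since these measurements cannot show whether it is covalently attached.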